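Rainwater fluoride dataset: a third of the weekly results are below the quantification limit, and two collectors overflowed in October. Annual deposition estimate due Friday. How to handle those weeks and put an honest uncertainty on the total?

Keep all the weeks, calculate deposition as concentration times rainfall, and report a best estimate with bounds for the problem weeks. Concentration in mg/L times rainfall in mm gives mg/m².

1. Ask the lab today for the raw readings below the quantification limit. Use them as they stand, since noisy values sum better than substituted ones. Otherwise, use half the limit.

2. Recalculate with those weeks at zero and at the limit. Low concentrations often come in wet weeks, so they may matter more than you expect. If the total moves by less than about 10%, substitution is adequate. If more, impute them with a censored lognormal regression on rainfall.

3. For the overflows, take rainfall from a site gauge, nearby station or radar, and multiply by the measured concentration. The retained water may overrepresent the dirtier early rain, so use collector capacity times measured concentration as the low case. For the high case, use full rainfall at the larger of the measured concentration and your autumn 90th percentile. If the samples were discarded, use the autumn volume-weighted mean as your central value.

4. Estimate measurement uncertainty on the total. Weekly random errors largely average out, but calibration and rain catch biases do not. Combine these in quadrature using your QC and gauge comparisons. For example, standard uncertainties of 5% each give about 14% at 95% coverage.

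5. Sum all the low cases and all the high cases. Report that range separately, because it reflects assumptions and has no confidence level.

You could write: "Annual deposition was X ± U mg F/m² (expanded measurement uncertainty, k = 2). Alternative treatments of N results below the quantification limit, representing P% of rainfall, and two overflows give totals from A to B." Call it bulk deposition if the collectors were permanently open.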